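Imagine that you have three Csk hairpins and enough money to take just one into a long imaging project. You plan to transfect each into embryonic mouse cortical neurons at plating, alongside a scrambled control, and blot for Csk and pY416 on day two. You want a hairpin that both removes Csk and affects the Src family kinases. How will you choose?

Your choice can only be as good as the readout behind it. Rank these hairpins by lysate pY416 and you may be ranking noise, because successful Csk knockdown hardly shifts that band in these cells. What it does shift is the share of active kinase that comes down with surface proteins. You could throw away your best reagent.

So, before you break the cells open, label their surfaces with sulfo-NHS-biotin in the cold, and quench with glycine. Lyse in Triton with protease and phosphatase inhibitors. Leave out SDS, because the kinases must stay attached to their labeled partners. Keep some input, collect the labeled proteins on streptavidin beads, wash, and probe both samples for pY416 on one membrane.

Now divide pull-down by input. With labeling, capture and loaded proportions held equal, a value above scrambled means a larger surface-associated share. Write down both signals too, since division hides a joint increase. Then spend your money on a hairpin that lowers Csk and reproducibly raises that ratio.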